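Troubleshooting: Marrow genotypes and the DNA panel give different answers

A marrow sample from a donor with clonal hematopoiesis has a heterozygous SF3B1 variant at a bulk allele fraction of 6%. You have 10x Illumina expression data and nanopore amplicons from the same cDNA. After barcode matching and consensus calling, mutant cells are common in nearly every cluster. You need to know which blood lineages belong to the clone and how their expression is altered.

Expect roughly 6% to 12% mutant calls. Consensus can leave a large excess, possibly from chimeras or tag errors.

Keep your current calls as a permissive set. Genotype again using only molecules whose barcode and UMI appear together in the Illumina SF3B1 alignments. Let this strict set alone determine the clone's lineages, leaving thinly covered ones unresolved. Reserve permissive calls for expression comparisons within confirmed lineages, checking that strict calls agree in direction. The strict error rate is unknown, so if a surprising lineage persists, test its DNA before accepting or deleting it.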